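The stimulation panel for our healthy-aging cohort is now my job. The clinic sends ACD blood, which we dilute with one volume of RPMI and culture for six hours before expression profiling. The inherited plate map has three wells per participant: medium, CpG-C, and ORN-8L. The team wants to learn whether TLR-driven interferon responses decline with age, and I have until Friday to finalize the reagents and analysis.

My main worry is that this plate could show almost no interferon at any age.

First, I need to sort the ligands by chemistry and use expectations that match our matrix, anticoagulant, and timing. Both are oligonucleotides, and what they do in PBMCs may not carry over to blood. Plasma might change their conformation or interactions, though that is unproven.

Second, I will write down my prediction. Both should give mostly IL-1/NF-κB transcription, and I won't count on even a minor interferon component.

Third, I need an agonist that answers our question. The small molecules R837 and R848 induce interferon genes in this preparation, so I will add R837 as the main stimulus. If the team specifically wants TLR9, we must use PBMCs or show beforehand that it yields interferon in our blood cultures.

Fourth, I will run a pilot, since the evidence is thin and other groups' results vary. Each oligonucleotide gets a dose series in blood and PBMCs from the same people. R848 will test interferon production, with inflammation expected as well, and recombinant IFN-α will test responsiveness.

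Fifth, I will keep two scores. The inflammatory set is IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA. The interferon set is IFIT1, ISG15, MX1, and RSAD2. Each score is 100 times the number of genes up at least twofold over that participant's medium well, divided by the number in the set.

Sixth, I will read the controls before blaming a vial. If both work in blood and an oligonucleotide gives interferon only in PBMCs, I will suspect the matrix. Flow cytometry offers another check, because CpG-C should still activate B cells in blood. I must also exclude endotoxin, and even then the inflammation won't prove signaling through the intended receptor.

Any later change of anticoagulant, dose, oligonucleotide, delivery reagent, or incubation time will need its own pilot.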